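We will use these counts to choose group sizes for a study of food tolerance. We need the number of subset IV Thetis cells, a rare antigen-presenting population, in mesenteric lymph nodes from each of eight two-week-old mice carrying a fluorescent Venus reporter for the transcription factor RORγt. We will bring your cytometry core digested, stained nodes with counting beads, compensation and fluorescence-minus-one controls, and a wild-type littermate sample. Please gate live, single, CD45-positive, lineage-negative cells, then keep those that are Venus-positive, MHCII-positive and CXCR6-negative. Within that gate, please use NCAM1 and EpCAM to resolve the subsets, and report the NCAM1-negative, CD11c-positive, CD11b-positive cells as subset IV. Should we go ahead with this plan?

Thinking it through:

The cells most likely to be confused with Thetis cells are group 3 innate lymphoid cells, which also express RORγt, can carry MHCII and are plentiful in young mesenteric nodes. Most express CXCR6, so the proposed gate removes them. Any that stain weakly would still need both CD11c and CD11b to be counted as subset IV, which is not their usual phenotype. RORγt-positive T cells are removed by the lineage gate.

Conventional dendritic cells pose the opposite risk. Many carry MHCII, CD11c and CD11b, so even slight leakage could inflate a rare population. To enter this gate, however, they would have to appear Venus-positive through autofluorescence, spillover or attachment to a reporter-positive cell. The wild-type littermate defines the autofluorescence, the compensation and fluorescence-minus-one controls address spillover, and the singlet, lineage and CXCR6 gates remove most conjugates. That leaves little room for substantial contamination.

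Within the Thetis gate, the question is whether the final markers separate subset IV from its relatives. NCAM1 marks subset I, EpCAM helps resolve the remaining cells, and CD11b distinguishes subset IV from subsets II and III. The requested definition therefore matches the population of interest, and the controls support placement of its boundaries.

Rarity could still make the counts too noisy for planning. Thetis cells are near their peak abundance at two weeks, so the age is favorable. Counting error follows the square root of the event number: 100 events would carry about 10 percent error, and 25 about 20 percent. If true variation between mice were 40 percent, for example, even the latter would raise the observed variation only to about 45 percent. Beads correct for the fraction of each sample acquired, and the same counting noise will be present in the later study, so it belongs in the variance used to choose group sizes.

None of these risks is likely to distort the counts materially, and confidence in the design is high. Go ahead as planned.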